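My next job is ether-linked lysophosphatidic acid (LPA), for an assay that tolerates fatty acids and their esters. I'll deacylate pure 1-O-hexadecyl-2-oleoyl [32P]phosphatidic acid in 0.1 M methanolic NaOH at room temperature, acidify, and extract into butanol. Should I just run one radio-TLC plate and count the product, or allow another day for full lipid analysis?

I'd be judging a cleavage through a label that a second cleavage could remove, leaving an invisible by-product. That can happen when LPA is made with commercial bee venom phospholipase A2. Some becomes unlabelled monoglyceride, probably through stray phosphatase, and the single radioactive spot exaggerates yield and purity.

It takes something able to detach the phosphate, though, and my reaction contains no enzyme preparation at all. Mild alkali cleaves the carboxylic ester, while the ether and the phosphate monoester are stable to it. The label will stay with the backbone.

One plate will do. I'll confirm that the starting spot has gone, then convert recovered LPA counts to moles with the decay-corrected specific activity.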